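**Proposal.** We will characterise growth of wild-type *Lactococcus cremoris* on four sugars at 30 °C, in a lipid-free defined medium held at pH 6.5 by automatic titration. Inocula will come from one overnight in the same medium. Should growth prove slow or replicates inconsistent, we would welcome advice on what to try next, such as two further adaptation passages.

**Review.** Acidification would be most readers' first suspect, but your titration excludes it.

My concern is repeated propagation where growth is difficult, which hands the culture to variants that evade the difficulty. Similarly, yeast surviving days of Cas9 cutting have mostly lost the Cas9 gene, probably through the cutting itself.

Extra passages might thus improve your curves by replacing your wild type. In *Streptococcus agalactiae*, defined medium can enrich mutants of the fatty acid synthesis repressor FabT within one to three overnights. Whether your organism does so needs testing.

Try less exposure instead. Preculture in Todd Hewitt or your usual rich broth, wash twice, and inoculate at OD600 0.05. If no steady slope appears, add only two or three same-day doublings in defined medium. Sequence *fabT* from whole starting and final populations. Regrow any improved culture in rich broth and retest it, since adjustment should reset while a mutation persists.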